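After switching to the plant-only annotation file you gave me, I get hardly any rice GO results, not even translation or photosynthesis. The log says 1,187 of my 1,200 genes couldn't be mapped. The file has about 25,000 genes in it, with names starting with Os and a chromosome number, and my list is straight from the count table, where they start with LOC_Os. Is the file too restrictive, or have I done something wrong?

The file isn't too restrictive, and your list is fine. They use different rice ID systems: yours are MSU IDs, while the file uses RAP-DB IDs.

1. Download the RAP-MSU conversion table from RAP-DB. Simply deleting "LOC_" won't work, because the numbering differs.
2. Strip transcript suffixes such as ".1" from the MSU IDs in both the table and your data, and split cells containing several IDs.
3. Convert both your 1,200 genes and your background of all tested genes, remove duplicates, and rerun.

Most should now map, though some lack a RAP counterpart or GO annotation. If you still lose a lot, use MSU-based GO annotations from PlantRegMap or agriGO with your original list. Discard the current results, since they rest on only 13 genes.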